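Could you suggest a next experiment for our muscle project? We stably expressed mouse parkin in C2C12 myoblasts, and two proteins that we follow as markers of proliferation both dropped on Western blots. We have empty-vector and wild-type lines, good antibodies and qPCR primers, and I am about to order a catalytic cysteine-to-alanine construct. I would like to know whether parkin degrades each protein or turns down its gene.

Order catalytically intact parkin with an N-terminal nuclear export signal (NES), which moves the enzyme away from DNA. Changing the catalytic cysteine can disable repression along with ligase activity, so even a purely transcriptional target could recover and pass for a substrate. Serine at that position has this problem in human parkin, and you cannot assume alanine avoids it.

Compare the fusion with empty vector (EV) and wild type (WT). Confirm nuclear depletion by imaging and fractionation, and titrate WT to match the fusion, which may express poorly. Then measure both proteins and their mRNAs in every line.

From normalized bands, calculate R = (EV − NES)/(EV − WT). A value near zero, with restored mRNA, supports repression. A value near or above one, with restored mRNA, suggests cytoplasmic degradation, although WT may also repress that gene. Intermediate values could mean both mechanisms or incomplete export.

Evidence for this separation is limited, and export would also remove any nuclear degradation. Confirm your assignments with promoter occupancy, reporter, ubiquitination and half-life assays.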